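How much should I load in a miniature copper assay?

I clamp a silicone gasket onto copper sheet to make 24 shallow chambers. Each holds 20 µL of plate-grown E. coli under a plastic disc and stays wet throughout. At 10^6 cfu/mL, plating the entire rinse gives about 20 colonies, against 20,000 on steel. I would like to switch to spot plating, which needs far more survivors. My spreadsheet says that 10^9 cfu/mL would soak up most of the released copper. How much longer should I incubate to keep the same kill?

Start with the time you already use. For E. coli in a wet film on copper metal, log reduction appears roughly constant between 10^5 and 10^9 cfu/mL. Your spreadsheet treats copper as a fixed dose and can underestimate killing by two logs or more. The metal may keep replacing bound ions and also kill by contact, though that explanation is untested.

1. Keep growing the cells on plates. A flask is a tempting way to get more, but liquid-grown cells are harder to kill, and that matters much more than density. Make every suspension in 1/500 nutrient broth.

2. Incubate steel chambers equally long and calculate R = log10(steel count / copper count). Yours is about 3.

3. Choose the load from survivors = density × volume × 10^(−R). For you, 10^9 × 0.02 × 0.001 predicts 20,000 per chamber. Recovered into 1 mL and diluted tenfold, that is about 20 colonies per 10 µL spot.

4. Test this in your gasket, since the evidence is narrow and other labs report mixed results. Run 10^6, 3 × 10^7 and 10^9 cfu/mL together from at least three independent cultures. Regress R on log10 density and see whether the slope's confidence interval excludes a change you would care about. Chambers without survivors give only lower bounds on R. Old runs are no substitute, because R can move by about a log between experiments.

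5. If you want a different R, run a time course on fresh, identically handled sheet.

6. Confirm that rinsing stops the killing. Compare a small inoculum's survival in saline, fresh recovery medium and recovery medium pre-incubated with copper. Full-strength nutrient broth is a good candidate.

Report both the small format and the heavier inoculum as modifications if you cite ISO 22196.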